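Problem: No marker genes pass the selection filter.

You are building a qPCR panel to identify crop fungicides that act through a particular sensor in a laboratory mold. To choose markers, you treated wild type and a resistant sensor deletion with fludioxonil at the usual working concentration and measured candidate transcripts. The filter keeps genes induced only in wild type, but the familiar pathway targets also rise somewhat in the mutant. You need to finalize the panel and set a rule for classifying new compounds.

A resistant sensor mutant can still switch on downstream genes when the drug greatly exceeds its growth-inhibiting concentration. Your filter may therefore be discarding good markers. Loosening it would leave the dose problem in place, and the finished assay could then reject compounds that really do use the sensor. Settle the dose before selecting genes.

1. Determine the wild-type IC90, which gives 90% growth inhibition, and calculate working concentration divided by IC90. Treat agar estimates as approximate for broth.
2. Repeat the treatment in both strains with vehicle and about 1, 10 and 100 times the IC90. With fludioxonil, the mutant may be flat at the first two doses and partly induced at the third.
3. Read kinase phosphorylation alongside transcripts. Refer each sample to its own strain's vehicle and to untreated wild type. Resting phosphorylation can be raised even when resting transcripts are normal.
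4. Apply your filter at the lowest doses that clearly induce wild type, and record the range over which each marker needs the sensor. This choice has the greatest effect on the panel. Drop genes that respond equally in the mutant even there.
5. Confirm that osmotic shock still activates the mutant's pathway, so that silence can be attributed to the missing sensor.
6. Run deletions of the downstream response regulator and kinase at the highest dose. If both lose induction, the extra input probably enters at or above the regulator.
7. Keep growth as a separate assay. A strain can lose induction and remain drug-sensitive.

Titrate each new compound against its own IC90. Classify its signaling as sensor-dependent if the mutant stays flat at the lowest doses active in wild type. A shared screening concentration could be modest for one compound and an enormous excess for another.

The hundredfold figure has narrow support, and the bypass route is unidentified. Recalibrate whenever the strain, medium, culture age or sampling time changes.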